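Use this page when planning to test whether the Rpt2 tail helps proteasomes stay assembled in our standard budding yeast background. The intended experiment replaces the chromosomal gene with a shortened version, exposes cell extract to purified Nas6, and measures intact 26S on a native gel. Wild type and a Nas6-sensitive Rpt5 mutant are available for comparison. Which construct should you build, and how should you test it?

Most people would first remove just the terminal residue, since that works for Rpt3 and Rpt5. With Rpt2, it can give a wild-type result and conceal the tail's contribution.

1. Delete all three residues of the HbYX motif. This is the choice that matters most, because it exposes the defect while leaving enough 26S to measure.
2. Lyse the new strain and both reference strains in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP to keep complexes assembled.
3. Test 0, 0.1 and 1 μM Nas6, so that each strain has its own baseline.
4. Include Rpn14 as an inactive comparison, avoiding Hsm3 because it disrupts wild type. Also pretreat one Nas6 sample with ATPγS, which blocks nearly all dissociation.
5. Blot 4% native gels with proteasome antibodies, since activity staining alone can undercount assembled particles.
6. Judge the mutant against wild type, because Rpt2 responds less strongly than Rpt5. Count reproducible extra dissociation as a contribution to stability.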